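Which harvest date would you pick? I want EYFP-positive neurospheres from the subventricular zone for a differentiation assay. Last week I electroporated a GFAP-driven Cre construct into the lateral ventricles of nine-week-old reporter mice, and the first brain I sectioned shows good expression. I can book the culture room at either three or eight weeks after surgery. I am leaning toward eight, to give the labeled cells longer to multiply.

Change your labeling to tamoxifen induction in GFAP-CreERT2 reporter mice, because both dates are likely to give you essentially no EYFP spheres. In adults, plasmid pulsed in from the ventricle lands mostly in ependymal-layer cells, and a GFAP promoter cannot act in cells that never received it. Your labeled population may make a few neurons in vivo, but expect only short-lived clumps of 5-10 cells in the dish.

Tamoxifen will also label deeper astrocytes. Try about three mice, count spheres above a preset size, and confirm that positives survive passaging before differentiating them.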